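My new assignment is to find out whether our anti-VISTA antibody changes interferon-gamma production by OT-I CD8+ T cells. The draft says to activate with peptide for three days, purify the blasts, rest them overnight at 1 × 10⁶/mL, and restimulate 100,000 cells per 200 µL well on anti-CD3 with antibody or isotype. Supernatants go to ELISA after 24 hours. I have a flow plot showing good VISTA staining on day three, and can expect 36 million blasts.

Will the antibody still have anything to bind on day four? My plot predates both the rest and the assay plating, which works out to just 0.5 × 10⁶/mL. Mouse CD8+ blasts need around 3 × 10⁶/mL to hold surface VISTA, and one sparse night can remove it. A flat ELISA would then tell me nothing about the antibody.

Both stages need fixing. My resting volume is capped at the live count over 3 × 10⁶, which is 12 mL, distributed across a 96-well plate. After washing and recounting, I'll load 600,000 cells into each 200 µL assay well, the same for both treatments. I'll keep an eye on medium color and survival, and dilute supernatants for ELISA as needed.

I also want untreated wells to stain when dosing starts and at collection, because bound test antibody could hide the epitope.

Since the density figure has just one lab behind it, I'll rehearse this schedule at 0.5, 1, 2, 3 and 5 × 10⁶/mL and use the lowest that leaves viable, VISTA-positive cells.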